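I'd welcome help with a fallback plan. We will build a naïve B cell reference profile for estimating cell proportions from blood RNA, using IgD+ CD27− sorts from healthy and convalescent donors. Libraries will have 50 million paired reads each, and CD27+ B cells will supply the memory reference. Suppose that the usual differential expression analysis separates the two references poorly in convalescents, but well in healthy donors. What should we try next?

Many would suggest deeper sequencing, but 50 million reads is ample for this job. I would look at how the standards get their names. A reference chosen by proxy inherits the proxy's mistakes, and if it contains some of the thing it is contrasted with, the contrast shrinks. Memory cells inside your convalescent naïve gate would do that. You might discard good marker genes, or decide that infection makes naïve cells memory-like.

This is a possibility to test, as labs get differing results. Disease-dependent contamination of around 30% can occur with computational gates on sequencing-based protein data, but physical sorts seem considerably cleaner, for reasons still unknown.

Your next step is to reconstruct receptors from each donor's reads, since putting the cells back through the same panel cannot tell you what they are. Compare isotypes and mutations per sequence between groups. A dozen mutations suggests memory, whereas one or two is inconclusive. If the fractions are clean, leave the gates alone. If not, pilot polygons around CD20-low/mid, CD24-low/mid, CD21-mid cells in both groups. These lose many cells and remove only about a third of contaminants computationally, with no sorter validation. They don't break the link with disease either, so recheck the receptors before adopting the new reference.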